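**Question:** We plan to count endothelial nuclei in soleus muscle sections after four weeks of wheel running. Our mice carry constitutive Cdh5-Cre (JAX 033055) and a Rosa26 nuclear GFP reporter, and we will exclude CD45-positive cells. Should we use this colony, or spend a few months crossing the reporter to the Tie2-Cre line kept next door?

**Best answer:** You are letting a driver decide which cells count, so ask what else it labels. A supposedly specific label inflates a count when an overlooked population both carries it and turns up among the objects scored.

This strain does have such a population. It recombines in nearly all dorsal root and nodose sensory neurons, probably through brief embryonic promoter activity. In a dorsal root ganglion you would be counting neurons as endothelium, and Tie2-Cre, which spares them, would be worth the wait.

But you are scoring nuclei in a leg muscle. Sensory neurons send only their fibres there, and their nuclei stay beside the spinal cord. Your CD45 stain already deals with the leukocytes that both drivers label. Use the colony you have, and count the GFP-positive, CD45-negative cells as planned.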